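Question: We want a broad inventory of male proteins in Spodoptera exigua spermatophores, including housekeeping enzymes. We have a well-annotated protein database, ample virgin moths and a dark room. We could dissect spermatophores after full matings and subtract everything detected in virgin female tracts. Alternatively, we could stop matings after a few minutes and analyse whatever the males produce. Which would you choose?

Best answer: Poor identification often limits insect proteomics, but your database should take care of that.

The first option mixes two sources and then removes one by name. That works badly wherever the sources share ingredients, because finding something in one does not show that the other lacks it. Both sexes make housekeeping enzymes, so subtraction could delete genuine male contributions. Meanwhile, female proteins released only upon mating could stay on your list.

Choose the second. It sounds as though it would yield only a fragment, but this species completes the spermatophore after the female is removed, for reasons that remain unknown. Allow five minutes of coupling, ease the moths apart, and keep the male in a clean container until growth stops. Collect with clean forceps and discard damaged or partial specimens. Purity is inferred from how they form, so compare them with natural spermatophores and virgin tracts of both sexes, without automatically deleting shared proteins. Finally, at least one protein is still cleaved, which points to his own proteases. Snap-freeze promptly, extract with inhibitors and include semi-tryptic peptides in your search.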